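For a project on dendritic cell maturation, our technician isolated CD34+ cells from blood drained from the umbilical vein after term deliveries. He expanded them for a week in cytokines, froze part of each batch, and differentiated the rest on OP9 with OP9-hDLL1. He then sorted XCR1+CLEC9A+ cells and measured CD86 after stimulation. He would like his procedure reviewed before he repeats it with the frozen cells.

The procedure is appropriate, and he should repeat it. The point to check in such a review is where the progenitors came from. When they come from adult blood without mobilization, the cytokine week can produce no growth and purely OP9-based feeders can give a poor harvest. Direct seeding on three parts human marrow mesenchymal stromal cells to one part OP9-hDLL1 is a remedy for that case. Umbilical vein blood is cord blood, for which expansion followed by mouse stroma is established practice.

He should plate the same feeder mixture a day ahead, thaw the expanded cells, and seed by viable count at his previous density. Cytokines, feeding and harvest day should stay as before. His sorting gate should also stay, since it separates cDC1-like cells from the other myeloid cells that could affect the CD86 result. Each donor needs an unstimulated control.

Reports on feeder performance vary from lab to lab, so he should verify with one thawed vial that gated yield per seeded cell is adequate before using the rest.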